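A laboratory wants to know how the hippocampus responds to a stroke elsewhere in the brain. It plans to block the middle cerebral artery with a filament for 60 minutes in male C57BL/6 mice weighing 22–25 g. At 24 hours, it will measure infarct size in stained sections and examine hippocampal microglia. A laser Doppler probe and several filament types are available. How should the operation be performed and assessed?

**1. Why does the usual operation fall short here?**

Surgeons usually close the common carotid to deepen ischemia. In about half of these mice, however, the posterior cerebral artery (PCA) lacks its basilar connection and depends on carotid flow. Even temporary closure can infarct the hippocampus and thalamus, roughly doubling lesion volume. A supposedly remote microglial response could then reflect direct injury.

**2. What should the surgeon do?**

Keep the common carotid open. Also use a short coating, since a long one can block the PCA's origin, and tie the pterygopalatine artery, whose collateral flow otherwise makes infarcts variable.

1. Loop a suture around the hyoid tip at the stylohyoid attachment and retract gently rostrally.
2. Ligate and divide the occipital artery. Retract the posterior digastric belly laterally to expose the pterygopalatine artery, avoiding nearby nerves.
3. Ligate the external carotid twice distally and cut between the ligatures.
4. Put a releasable tie on the pterygopalatine artery.
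5. Tension sutures on the external carotid stump to control bleeding, and insert a 0.23 mm filament with a 1.5 mm coating.
6. Advance until Doppler flow falls sharply, then secure the filament at the stump. Leave the common and internal carotids untied and unclipped.
7. At 60 minutes, withdraw the filament, close the stump, and release the pterygopalatine tie.

**3. How should the result be judged?**

Flow should fall by over 80%. Otherwise, check filament position and the tie. Doppler over the middle cerebral territory cannot exclude PCA ischemia, so inspect posterior sections. Hippocampal or thalamic infarcts call for checking coating length and carotid patency.

Edema-corrected infarct percentage is 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume. Expect roughly a quarter of the hemisphere.

The evidence is thin and results in other laboratories are mixed, so confirm hippocampal sparing in a pilot and use its variability to set group sizes.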